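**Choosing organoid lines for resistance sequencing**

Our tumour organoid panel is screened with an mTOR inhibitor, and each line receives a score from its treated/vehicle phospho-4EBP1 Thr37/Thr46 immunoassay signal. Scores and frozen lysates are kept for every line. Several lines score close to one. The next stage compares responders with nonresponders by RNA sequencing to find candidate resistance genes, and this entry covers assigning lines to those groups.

1. Treat the scores as provisional. The antibody pools singly and doubly phosphorylated 4EBP1, which can change in opposite directions. A responder could therefore enter the resistant group and distort the gene list.
2. Digest 100–200 µg of each lysate, preserving the epitope and both sites on one peptide, so that its mass reveals the phosphate count.
3. Add fixed amounts of heavy standards for both forms and an unmodified 4EBP1 peptide. Each corrects for its partner's recovery and ionisation.
4. Desalt, enrich with the screening antibody on beads, and acquire MALDI spectra, which resolve the forms. Enrich the unmodified peptide separately to track abundance.
5. Divide each form's treated endogenous/standard ratio by its vehicle ratio, then by the total-protein fold change, so that altered expression cannot mimic inhibition.
6. Class a line as responding at these sites if its double form falls beyond replicate variation, even when its single form rises. Reserve the nonresponder group for lines where neither falls.
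7. Compare these assignments with the original scores before ordering libraries, because how often masking occurs across lines is unknown.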